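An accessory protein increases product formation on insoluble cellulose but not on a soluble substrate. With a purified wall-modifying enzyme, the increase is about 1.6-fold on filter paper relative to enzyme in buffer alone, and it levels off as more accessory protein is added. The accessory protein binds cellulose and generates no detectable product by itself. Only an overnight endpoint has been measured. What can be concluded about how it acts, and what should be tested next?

So far, you can conclude only that the protein increases overnight yield on paper. It may make cellulose more accessible, but a comparison with buffer alone cannot exclude a carrier effect, in which it stabilises the enzyme or reduces losses on paper and plastic. The soluble result doesn't settle this, because that assay lacks the paper surface and may have run to completion. Binding and a plateau fit either explanation, and the lack of product doesn't exclude cleavage that your assay cannot see.

I'd first test enzyme with and without accessory protein, each with and without 0.5 to 1 mg/ml BSA, in triplicate at about 0.5, 1, 2, 4 and 20 hours. A faster initial rate that persists in BSA supports a specific effect. A late advantage that BSA reproduces suggests protection, which you can check by measuring surviving enzyme activity on soluble substrate under linear conditions.

If the effect survives, compare an unrelated cellulose-binding module and, ideally, an inactive mutant that still binds. Equal stimulation would suggest that occupying the surface is enough. Then pretreat paper, remove the protein and add enzyme. Lasting stimulation supports a structural change, provided removal is verified, although a negative result leaves reversible loosening possible. Before calling it loosening, look for paper weakening or creep, and check for new reducing ends.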